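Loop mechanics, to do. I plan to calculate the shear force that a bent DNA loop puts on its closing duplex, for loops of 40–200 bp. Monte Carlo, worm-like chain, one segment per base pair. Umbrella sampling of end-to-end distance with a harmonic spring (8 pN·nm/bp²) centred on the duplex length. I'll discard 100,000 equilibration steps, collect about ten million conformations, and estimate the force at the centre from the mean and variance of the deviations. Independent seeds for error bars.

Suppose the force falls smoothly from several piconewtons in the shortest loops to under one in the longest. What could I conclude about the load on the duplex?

Your readout responds to the slope of the chain's free energy at the duplex length, so the first question is whether the spring contributes to it. For a nearly Gaussian distribution, the force is kT times the mean deviation divided by the variance. The spring has zero slope at its centre, and its stiffness cancels from that ratio. It would matter only if the free energy were strongly non-quadratic across the sampled window. Your spring confines fluctuations to roughly 0.7 bp, or 0.25 nm, which is small against even a 14 nm loop, so any stiffness dependence should be slight.

What would you see with no bending stress at all? A scalar distance distribution still gives an outward entropic force of 2kT/r, roughly 1–2 pN for a duplex of 4–8 nm. This is a real part of the mean load at fixed separation, so state whether you include it, particularly for the longest loops. However, it is constant for a fixed duplex length and cannot create your trend. Bending can: the buckling scale, π²kT times persistence length over contour length squared, is roughly 10 pN at 40 bp and 0.4 pN at 200 bp.

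You can conclude that, within the worm-like chain model, the shortest loops load the duplex with several piconewtons of mean shear, which relaxes to below one as the loop lengthens. Short loops should therefore promote duplex dissociation more strongly. Real DNA could bear less load at the shortest lengths if it kinks, which your model excludes.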